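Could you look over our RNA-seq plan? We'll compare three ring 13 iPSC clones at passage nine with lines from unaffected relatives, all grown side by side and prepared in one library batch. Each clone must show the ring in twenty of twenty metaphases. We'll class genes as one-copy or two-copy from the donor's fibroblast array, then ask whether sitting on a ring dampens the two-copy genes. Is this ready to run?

Batch effects are the usual objection, but growing and processing everything together takes care of those. What gives me pause is that you measure an ancestor and apply the result to its descendants, checking only their outward appearance. When something is copied unreliably, its contents can drift over the generations while it still looks much the same, and the old description is never challenged.

Your ancestor is the fibroblast, and your outward check is banding, which sees only dividing cells and says little about what a ring contains. Rings probably change because exchanges between sister chromatids leave them interlocked or with two centromeres, so that they break at division. If a clone sheds a segment, genes that you call two-copy will be down to one, and you could report silencing by the ring when the DNA is simply missing.

So it isn't quite ready. In iPSCs, a ring can lose or rearrange large segments even when the fibroblasts are stable and every metaphase shows a ring. You need copy number for each clone at the passage you sequence.

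Harvest earlier if you can, and split each harvest between RNA and DNA. Run a copy-number array with SNP probes, compare it with the donor's, and convert each segment's log2 ratio L to copies with C = 2 × 2^L. Calibrate noise and signal compression on regions of known copy number. Call genes one-copy or two-copy only where the segment fits that value, exclude intermediate segments, and mark gains separately. Finally, set aside any clone with two copies and no heterozygosity along chromosome 13, since it has replaced the ring with a duplicate of the normal homologue.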